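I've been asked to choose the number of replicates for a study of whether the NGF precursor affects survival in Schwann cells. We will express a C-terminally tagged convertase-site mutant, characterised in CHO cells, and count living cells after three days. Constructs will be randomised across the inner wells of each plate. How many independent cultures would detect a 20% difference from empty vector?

Edge evaporation would be most people's concern, but we are using randomised inner wells.

What bothers me is that a few substitutions are being treated as the complete loss of a reaction. Engineering often only weakens a reaction, and plentiful material makes the remainder count. A plant hormone receptor redesigned for a new chemical still responds to high doses of the old hormone, probably because its pocket keeps some affinity.

Our remainder would be mature NGF. If Schwann cells release it, extra replicates will just give me a more precise estimate of a mixture's effect, which I would mislabel as the precursor's.

I don't know that they will, but resistance to cleavage can change with the host. GDF15 R193A holds in SW480 and gives mature-sized protein in Caco-2, possibly from a backup site. So I'll search all of proNGF for arginine pairs with two residues between them. Then I'll blot reduced medium from both our cell types, with vector, wild type and mutant, at the highest planned DNA dose. If mature protein is negligible in Schwann cells, I'll calculate replicates from pilot variance. If it isn't, I'll redesign the construct first.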